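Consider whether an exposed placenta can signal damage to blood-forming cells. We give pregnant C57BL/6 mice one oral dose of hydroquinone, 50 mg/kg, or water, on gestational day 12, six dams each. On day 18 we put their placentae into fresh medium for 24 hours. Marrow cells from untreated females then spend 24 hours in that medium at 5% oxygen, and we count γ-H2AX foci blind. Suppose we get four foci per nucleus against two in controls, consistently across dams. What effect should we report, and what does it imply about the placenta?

Let's start with what else the hydroquinone could do. Could it leach from the placenta and hit the marrow directly? It is rapidly conjugated and excreted, and we wait six days. Even a generous, rough half-life of six hours gives 24 halvings before dilution into medium. We would need a substantial protected reservoir, which is unlikely for this water-soluble compound, and protein-bound residues won't readily regenerate it.

Now we take the dull steps. Gavage stresses dams, dissection injures tissue, and culture exposes placentae to plastic and unfamiliar oxygen levels while consuming nutrients. Controls share all of these, and 5% oxygen limits oxidative stress in the marrow, so they mainly set our baseline.

Could the conditioned medium simply push more cells into S phase, which also produces γ-H2AX? Doubling the average would take a large shift within 24 hours. That is less likely than a damage response, and EdU labelling would distinguish them.

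We should report a twofold increase, or two extra foci per nucleus, with six dams per group. It implies that maternal exposure leaves the placenta releasing factors that induce a DNA damage response in unexposed marrow cells. We haven't yet identified those factors or shown damage to fetal stem cells in vivo.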